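When two properties feed one reading, a difference in either gets credited to the one we meant to measure.

An ion-conductance microscope maps height with a hovering pipette. The pipette hovers closer to strongly charged surfaces, so they look too low, and a weakly charged film lying on one looks too thick. The reading is a sum, real thickness plus a difference in gap, reported under one name.

**Exercise**

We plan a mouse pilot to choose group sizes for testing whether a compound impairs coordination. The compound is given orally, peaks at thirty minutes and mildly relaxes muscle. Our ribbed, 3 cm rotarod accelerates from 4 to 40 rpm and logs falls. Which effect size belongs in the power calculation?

**Solution**

Fall time is also a sum, and either term can move it. Walking corresponds to thickness, and time spent clinging to the turning rod to the gap. Relaxed mice may let go sooner, inflating the apparent coordination effect and leaving the main experiment too small. Unlike the gap, however, clinging is of interest, and stopping trials when it begins could erase a real drug effect.

In each pilot trial, record the first full passive rotation, count rotations, and keep timing until the fall or 300 seconds. Size the coordination experiment on time to first rotation, using the trial's end if none occurs. Analyze the remaining time separately, as ability or motivation to hold on.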